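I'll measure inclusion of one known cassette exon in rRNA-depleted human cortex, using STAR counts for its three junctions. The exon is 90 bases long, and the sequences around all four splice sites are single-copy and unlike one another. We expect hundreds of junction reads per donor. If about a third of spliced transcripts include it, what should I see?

Sampling noise is the usual worry, but hundreds of reads are enough for a useful estimate.

You are inferring splicing from split reads in a library full of repeats. That can mislead, because STAR may divide an unspliced read between similar neighbouring copies and invent an intron. It is why transcriptome-wide searches in depleted brain RNA need screening for flanking similarity and copy number.

The error requires the two ends of a junction to resemble each other, however, and yours don't. Such a screen would keep all three junctions.

Count as usual. Average the two inclusion counts, and divide by that average plus the skipping count. You should get about one third.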